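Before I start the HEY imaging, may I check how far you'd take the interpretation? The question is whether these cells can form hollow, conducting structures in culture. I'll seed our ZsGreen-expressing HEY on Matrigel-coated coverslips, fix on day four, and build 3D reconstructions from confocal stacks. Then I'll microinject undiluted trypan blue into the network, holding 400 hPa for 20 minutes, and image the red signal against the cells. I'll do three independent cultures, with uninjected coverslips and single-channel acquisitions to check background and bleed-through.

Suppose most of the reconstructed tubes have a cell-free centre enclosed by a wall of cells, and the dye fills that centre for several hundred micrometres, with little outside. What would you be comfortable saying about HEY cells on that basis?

Your two observations would support each other well. The reconstruction shows an enclosed space, and the injection shows that fluid can travel along it. Since you fix first, active transport between cells is not a credible explanation, and dye staining the fixed cells would mark the wall instead of filling the centre.

One thing to consider is whether ZsGreen makes these cells behave differently from parental HEY. Heavy expression can stress cells, and a selected clone can be unrepresentative. To overturn your conclusion, though, labelling would have to create an ability to build enclosed channels that the parent lacks entirely. A modest change in growth or network density is much more plausible, and wouldn't affect a claim about what the cells can do. Unlabelled cells masquerading as a lumen are also unlikely to explain a continuous, dye-filled core.

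You might also wonder whether 400 hPa forces open a passage. With a fine micropipette, most of that pressure is lost across the tip. More decisively, you will have imaged the hollow centres before injecting, so dye following those same spaces is using an existing route. Diffusion could contribute over twenty minutes, so I wouldn't derive a flow rate, but confinement along several hundred micrometres still shows a continuous passage.

On that result, I'd be comfortable saying that HEY cells can form hollow, cell-walled tubular structures on Matrigel by day four, and that these can conduct injected fluid over several hundred micrometres. State that you used ZsGreen-expressing cells and fixed cultures, and report the fraction of tubes with a lumen and the distances filled. It is consistent with vasculogenic mimicry in vitro, while perfusion in living tumours remains a separate question. I would go ahead as planned.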